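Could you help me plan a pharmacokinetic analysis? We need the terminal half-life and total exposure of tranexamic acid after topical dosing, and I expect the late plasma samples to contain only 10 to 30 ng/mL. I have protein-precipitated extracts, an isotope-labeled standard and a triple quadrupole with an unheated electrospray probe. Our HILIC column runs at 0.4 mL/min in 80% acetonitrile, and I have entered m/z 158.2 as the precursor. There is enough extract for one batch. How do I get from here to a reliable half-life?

The usual approach is to monitor 158.2, turn up the nebulizing gas for sensitivity and fit whatever concentrations emerge. On your source, that could cost you the late samples. More gas and faster LC flow can move nearly all the signal into the acetonitrile adduct, [M+ACN+H]⁺, so [M+H]⁺ can disappear even as total signal grows. Without the tail of the curve, you may mistake distribution for elimination and underestimate the half-life.

Work through these steps before using your extracts.

1. Acquire full scans of a standard through the column at your intended flow and composition. Flow injection can flatter [M+H]⁺.
2. Vary nebulizing gas and LC flow, recording absolute intensities at both 158.2 and 199.3.
3. Try strong drying, although declustering may not restore [M+H]⁺. If 199.3 still dominates, make it your first choice. If you must use 158.2, lower both flows.
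4. Quantify with 199.3 → 95.1 and confirm with 199.3 → 123.2. Simple solvent loss is less selective.
5. Monitor the labeled standard's adduct and calibrate on area ratios to compensate for variable adduct formation.
6. Fix the settings. Start with 75% acetonitrile containing 10 mM ammonium bicarbonate at 0.1 mL/min, nebulizing gas at 1.5 L/min, drying gas at 18 L/min and the desolvation line at 280 °C.
7. Where both precursors are measurable, compare slopes, matrix factors and concentrations in spare samples. The adduct may lower your quantification limit roughly sixfold, but that expectation rests on signal-to-noise estimates from one instrument model. Keep [M+H]⁺ if it performs better in plasma.
8. Calibrate down to 10 ng/mL or below, requiring accuracy within ±20% and a CV of at most 20% there.

Then run the batch and regress the natural logarithm of concentration on time over at least three quantifiable terminal points. With k as the negative of the slope, half-life is ln(2)/k. Total exposure is the trapezoidal area plus the last quantifiable concentration divided by k.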